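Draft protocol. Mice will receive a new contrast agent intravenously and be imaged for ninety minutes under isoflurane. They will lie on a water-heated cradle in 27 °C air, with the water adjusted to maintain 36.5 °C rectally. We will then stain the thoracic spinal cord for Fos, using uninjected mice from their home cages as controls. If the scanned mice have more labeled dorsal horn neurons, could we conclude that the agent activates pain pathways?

Comments. Temperature is regulated in one place, but heat is delivered in another, through a limited area. In such an arrangement the entry point gets as hot as is needed to cover losses everywhere else. Here the entry point is trunk skin, which reports to the very cord you will stain. Heat nociceptors start firing around 40–42 °C, so extra Fos could come from the cradle and be blamed on the agent.

You could not draw that conclusion. A conventional cradle can hold the core normal with 44–47 °C underneath the mouse and only about 35 °C on its back. Revise as follows.

1. Calibrate fiber-optic probes in the magnet.
2. Once rectal temperature is stable, measure the skin–floor interface over the pipes, at mid-trunk and at the front, without averaging.
3. If any site exceeds about 39 °C, enclose the mouse in air near 36 °C so that the floor can run cooler.
4. Scan vehicle-injected controls under the same verified warming.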